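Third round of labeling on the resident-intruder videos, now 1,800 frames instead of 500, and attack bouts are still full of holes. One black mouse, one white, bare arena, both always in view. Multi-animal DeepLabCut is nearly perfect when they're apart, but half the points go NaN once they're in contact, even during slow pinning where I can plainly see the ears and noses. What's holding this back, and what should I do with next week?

The likeliest bottleneck is assembly, where DeepLabCut groups detected points into animals and can discard those it can't assign. That would explain why visible points vanish and more labels haven't helped, so pause the labeling.

On Monday, run create_video_with_all_detections on a few pinning clips. If the ears and noses have dots, they're being lost in assembly or tracking.

Then use the coat colors. I'd convert to a single-animal project with body parts such as black_nose and white_nose, which bypasses assembly and stitching altogether and predicts every point in every frame. Your 1,800 frames can be converted by script, provided each individual name always belongs to the same coat color, so check that first. Retrain midweek, then compare both models on attack bouts from held-out videos. Score the share of all hand-labeled points placed correctly on the right mouse, counting NaNs as misses so that dropping hard points isn't rewarded. To stay in multi-animal mode, the alternative is retraining with identity set to true and assembling with identity_only.

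If the raw dots are missing too, inspect your contact labels for swapped animals or skipped visible points, and check that the black mouse isn't underexposed. Correct the labels before retraining or adding perhaps 200 frames of contact only.

Expect some errors in fast tumbles regardless. In single-animal mode these appear as misplaced points, so screen for low confidence, sudden jumps and implausible body lengths. Interpolate only a few frames, and if attacks remain patchy, flag them by proximity and speed and score those clips by hand.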